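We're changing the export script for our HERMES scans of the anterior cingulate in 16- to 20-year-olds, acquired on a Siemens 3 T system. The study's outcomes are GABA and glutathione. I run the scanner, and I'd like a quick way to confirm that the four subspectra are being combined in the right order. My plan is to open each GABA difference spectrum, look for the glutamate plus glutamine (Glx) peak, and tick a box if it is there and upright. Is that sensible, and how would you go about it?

Your tick box records only the presence and sign of the Glx peak, and the difference spectrum is well suited to showing those.

HERMES Glx becomes a problem when its size is used to say who has more. In people of this age at 3 T, neither the sum nor the GABA difference spectrum reliably ranks individuals as short-echo-time PRESS does, even after rescaling. Results differ across labs, so someone with that aim should check rank correlations in their own same-voxel paired scans and use PRESS by default. You aren't ranking anyone, so your plan needs neither step.

I would do it this way.

1. Confirm from your sequence documentation which subspectra have the GABA editing pulse on and which have the glutathione pulse on. The storage order can vary between implementations.

2. Apply your usual frequency and phase alignment, with creatine at about 3.0 ppm upright in all four. This gives the sign of the difference a definite meaning.

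3. Form the GABA difference spectrum by adding the two GABA-on subspectra and subtracting the two GABA-off subspectra.

4. Look near 3.75 ppm. Glx is co-edited by the GABA pulse, so it should appear upright there, pointing the same way as the GABA signal near 3.0 ppm. The NAA signal near 2.0 ppm should point downwards.

5. If that whole pattern is inverted, check whether on and off have been swapped. If Glx is missing, check the pairing of the subspectra and the quality of the raw data, then rerun the combination.

6. Glance at the glutathione difference spectrum too, to confirm that its edited signal near 2.95 ppm is upright.

When the peaks are present and point the right way, tick the box and send the data on for GABA and glutathione fitting.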